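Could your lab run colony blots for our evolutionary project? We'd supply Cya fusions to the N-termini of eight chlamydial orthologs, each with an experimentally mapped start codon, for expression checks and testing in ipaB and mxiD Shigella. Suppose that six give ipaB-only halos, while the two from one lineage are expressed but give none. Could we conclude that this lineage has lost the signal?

We'd be glad to. Reviewers usually ask whether the wrong segment was fused, but your mapped starts answer that.

The weaker link is treating "seen here, unseen there" as a biological difference. A test that catches only some positives can draw that boundary through a group whose members all share the trait. Halos catch only some secreted fusions, and we don't know why, so you could end up explaining an evolutionary loss that never occurred.

We would put both halo-negative orthologs through liquid culture, beside a secreted ortholog and a non-secreted fusion. That means Cya immunoblots of exponential cultures of both strains, with supernatants concentrated roughly 25-fold over pellets, plus cAMP receptor protein and IpaD as lysis and secretion controls.

Orthologs may differ greatly in abundance, so we would compare the proportions released. A clear proportion from ipaB alone would contradict loss. An empty supernatant, or just a trace despite very high expression, would support "no signal in this assay".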